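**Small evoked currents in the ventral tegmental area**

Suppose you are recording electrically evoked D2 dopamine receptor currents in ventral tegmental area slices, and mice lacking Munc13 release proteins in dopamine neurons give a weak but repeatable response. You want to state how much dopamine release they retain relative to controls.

Normalizing to control is customary, but it assumes the entire response comes from dopamine neurons. In the neighboring substantia nigra, the α2 adrenergic agonist UK14,304 reversibly eliminates about half the current in such mutants and a sixth in controls. Should your region share this behavior, which needs testing, normalization would hide it.

In both genotypes, follow baseline with UK14,304 and then the antagonist idazoxan, each at 1 µM for eight minutes. Without a decrease, keep your ratio. Without recovery, run a vehicle control. With a reversible decrease, report baseline and drug-resistant amplitudes.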